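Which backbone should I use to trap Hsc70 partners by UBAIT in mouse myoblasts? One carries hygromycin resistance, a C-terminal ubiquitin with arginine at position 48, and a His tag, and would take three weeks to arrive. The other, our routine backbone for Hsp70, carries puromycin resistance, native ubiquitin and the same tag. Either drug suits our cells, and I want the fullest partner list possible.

Look at what else the fused part can do besides trapping. When you borrow a cellular protein as a tool, its ordinary functions come along, and they may surface only with certain fusion partners. Routine success with a relative won't reveal them.

One of ubiquitin's ordinary functions is to condemn proteins through chains built on lysine 48. Your second backbone retains that site. In human cells, native ubiquitin can wipe out virtually the whole HSC70 partner list while leaving HSP70's intact, probably because HSC70's role in degradation gets the fusion destroyed with whatever it has caught. For mouse myoblasts this is a suspicion, but you risk spending a whole proteomics run on an empty table.

Wait for the first backbone. Its K48R ubiquitin should be your default for every bait, including Hsp70 if you intend to compare them. Derive an inactive control from it by deleting the two terminal glycines, and check that the conjugate ladder depends on those residues. To settle whether native ubiquitin really is harmful in your cells, you would need to run both versions with matched controls and compare the partners recovered. Otherwise, just clone into K48R.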